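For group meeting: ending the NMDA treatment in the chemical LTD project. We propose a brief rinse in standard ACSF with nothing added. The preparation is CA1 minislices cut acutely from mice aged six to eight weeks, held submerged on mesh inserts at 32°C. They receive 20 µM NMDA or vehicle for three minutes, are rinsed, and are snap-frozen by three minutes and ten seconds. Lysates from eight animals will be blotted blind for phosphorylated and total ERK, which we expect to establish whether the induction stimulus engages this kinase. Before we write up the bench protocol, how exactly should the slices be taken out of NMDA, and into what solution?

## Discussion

I first wonder whether the rinse itself could produce the phosphorylated ERK we would attribute to NMDA. Drug lingers inside a slice after transfer, and released glutamate can prolong receptor activation, which might argue for an antagonist in the wash. That would matter more if the slices recovered for minutes. Here they are frozen within ten seconds, so residual activation adds only a small tail to a 180 second stimulus. An antagonist would barely penetrate the tissue in that time, and any rebound from drug removal has little opportunity to develop.

Handling and cooling can also alter ERK phosphorylation. However, the vehicle slices undergo the same transfer, and the mesh allows them to be moved without being touched. Ordinary warm ACSF avoids introducing a change in temperature or ionic composition just before freezing.

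Could a real response disappear instead? Phosphatases act quickly, but I would not expect ten seconds to erase a substantial increase. NMDA can recruit phosphatases that oppose ERK during the treatment itself, so a flat blot would mean no net increase at three minutes, without excluding an earlier or later one. That limits the wording of a negative result, but no rinse additive would change it. Total ERK accounts for differences in tissue recovery, and the eight animals provide paired comparisons.

I am fairly confident that the proposed rinse is fine. At three minutes, lift the insert out of NMDA, touch its edge to absorbent paper, and dip it for two or three seconds in a generous volume of standard carbogenated ACSF at 32°C, with nothing added. Drain it and freeze the slices immediately, on the mesh if that is quicker, by three minutes and ten seconds. Treat vehicle slices identically in their own rinse well, and lyse the frozen tissue with the usual phosphatase inhibitors.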